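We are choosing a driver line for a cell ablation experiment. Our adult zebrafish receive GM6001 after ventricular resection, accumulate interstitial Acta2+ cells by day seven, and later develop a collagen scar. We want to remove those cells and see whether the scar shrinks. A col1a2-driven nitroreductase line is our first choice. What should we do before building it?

Building that line now could cost months and remove the wrong population. The extra Acta2+ cells under GM6001 lack a col1a2 reporter, while fibroblasts respond to resection by inducing postnb and fn1a/b without detectable acta2 induction. Your counts therefore establish neither fibroblast activation nor "myofibroblast-like" identity.

First stain treated col1a2 reporter hearts for Acta2, nuclei and fli1a, since endocardium also transcribes col1a2. Omit vessel-associated cells and divide reporter-positive Acta2+ cells by all Acta2+ cells. A value near zero argues against your driver. Evidence is limited to one reporter, so confirm identity with tcf21.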